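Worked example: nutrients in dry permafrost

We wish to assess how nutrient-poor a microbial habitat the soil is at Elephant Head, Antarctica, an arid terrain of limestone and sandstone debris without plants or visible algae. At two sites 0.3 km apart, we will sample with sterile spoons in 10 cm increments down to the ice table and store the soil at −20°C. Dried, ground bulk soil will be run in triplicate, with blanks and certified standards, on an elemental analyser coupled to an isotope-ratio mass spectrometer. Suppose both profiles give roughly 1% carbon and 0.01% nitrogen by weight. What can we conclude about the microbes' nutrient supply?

My first calculation gives a carbon-to-nitrogen ratio of about 100 by weight, which tempts me to picture microbes with adequate carbon and too little nitrogen. But the soil contains limestone, and no acid treatment is described. An elemental analyser releases carbon from carbonate as well as from organic matter.

How much limestone would matter? Calcium carbonate is 12% carbon, so only about 8% by weight would supply the entire reading. That is very plausible in this debris, while the absence of plants and visible algae suggests little organic input. If all the nitrogen were organic, at a rough carbon-to-nitrogen ratio of 10, I would expect only about 0.1% organic carbon. Agreement between the sites doesn't help, since they share the same geology.

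I also can't equate total nitrogen with available nitrogen. The 0.01% is 100 mg per kilogram, a small stock that could include atmospheric nitrate, mineral-bound ammonium and old organic matter, which differ greatly in accessibility.

I would conclude that the soil is low in total nitrogen and that 1% is only an upper limit on organic carbon, most of the measured carbon probably being carbonate. The habitat is likely much poorer in organic food than it appears, and the ratio does not establish nitrogen limitation. I'd rerun acid-treated samples and measure extractable organic carbon, nitrate and ammonium. The carbon isotope data offer an immediate check, since a bulk δ13C near 0‰ would indicate marine limestone, whereas roughly −20 to −30‰ would indicate organic matter.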